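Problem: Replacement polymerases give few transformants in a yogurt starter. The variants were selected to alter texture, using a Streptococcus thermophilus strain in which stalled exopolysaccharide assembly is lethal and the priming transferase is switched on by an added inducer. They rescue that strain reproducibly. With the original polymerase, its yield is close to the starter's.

Suspect that the variants cannot support native pathway expression. The matching yields came from an efficient polymerase and do not show what a weak one must withstand, so most hits could fail. Give the starter an inducible spare of its original polymerase, leaving priming under native control. With the spare induced, install each variant behind the resident polymerase's promoter and ribosome-binding site. Compare colony numbers and sizes with and without inducer, including original and unmutated foreign controls. Accept only variants that still grow and make polymer after the spare is deleted.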